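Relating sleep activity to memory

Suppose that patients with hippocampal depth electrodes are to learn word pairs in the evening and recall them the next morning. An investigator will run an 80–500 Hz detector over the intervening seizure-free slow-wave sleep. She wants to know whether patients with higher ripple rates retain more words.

Her predictor must actually count ripples. Pooled across patients, about a fifth of such detections peak below 80 Hz, steep filters and spike rejection notwithstanding. Individuals may differ, so a flat discount won't do. She should measure each event's spectral peak in the unfiltered recording, searching 60–500 Hz. A low peak marks a slower oscillation if it survives baseline correction, accompanies several regular raw cycles longer than 12.5 ms, and has no distinct companion above 80 Hz. Her first analysis should count those events as gamma and relate recall to the remaining ripples.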